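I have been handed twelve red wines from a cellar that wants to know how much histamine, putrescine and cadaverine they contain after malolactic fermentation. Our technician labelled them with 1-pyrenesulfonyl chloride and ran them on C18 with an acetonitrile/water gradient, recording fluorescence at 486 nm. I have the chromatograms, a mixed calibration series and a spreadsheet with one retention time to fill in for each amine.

If I fill in that sheet as it stands, I could discard much of the histamine signal and credit some of it to cadaverine. The linear amines give one peak each with this label, but fully labelled histamine can give three, apparently isomers. Two elute well before putrescine, where I would take them for wine components. The third comes just after cadaverine.

That pattern rests on limited evidence, so I will first run each amine alone at several concentrations, beside a reagent blank, and search the whole gradient. A histamine peak must grow with concentration and show excimer emission near 486 nm. If I can get mass spectra, each should show the doubly labelled ion near m/z 640.

Next I will adjust the gradient until cadaverine and its histamine neighbour reach a resolution of 1.5, then rerun the wines. My histamine response will be the sum of all confirmed areas, in standards and wines alike, because any single peak misleads if its share changes. Finally, I will compare slopes in spiked wine and pure standards, and use standard addition if they differ.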